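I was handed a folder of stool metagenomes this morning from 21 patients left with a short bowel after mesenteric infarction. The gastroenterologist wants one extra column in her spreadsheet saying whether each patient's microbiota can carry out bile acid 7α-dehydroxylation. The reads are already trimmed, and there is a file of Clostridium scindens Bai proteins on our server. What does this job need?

I must let baiE decide that column. Counting genes is tempting, but baiA, baiB, baiCD, baiF and baiH can all show up in patients making hardly any secondary bile acids, so five agreeing hits could all mislead me. I'll treat baiG and baiI as corroboration only, since some producers lack them. Our reference file is too narrow for trustworthy negatives. I'll add uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25, because merely relaxing identity could collect baiE lookalikes outside full operons. The evidence for these markers is slim, so I'll request some fecal bile acid measurements.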